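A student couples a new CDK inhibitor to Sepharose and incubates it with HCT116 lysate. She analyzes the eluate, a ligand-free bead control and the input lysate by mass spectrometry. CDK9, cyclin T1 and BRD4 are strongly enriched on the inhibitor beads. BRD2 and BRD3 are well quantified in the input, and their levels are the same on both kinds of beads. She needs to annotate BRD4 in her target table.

**When should BRD4 on inhibitor beads be considered a putative direct binder?**
That label applies when BRD2 and BRD3 are also enriched, or the ligand is known to enrich all three, as VI16743 is. It holds pending competition, even with CDK9 present and no obvious acetyl-lysine mimic.

**Does that apply here?**
No. BRD2 and BRD3 were available but stayed at background. Only BRD4, which has the motif that recruits CDK9-cyclin T, was enriched.

**What should she write?**
She should use the usual annotation, "probably captured indirectly through CDK9-cyclin T."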